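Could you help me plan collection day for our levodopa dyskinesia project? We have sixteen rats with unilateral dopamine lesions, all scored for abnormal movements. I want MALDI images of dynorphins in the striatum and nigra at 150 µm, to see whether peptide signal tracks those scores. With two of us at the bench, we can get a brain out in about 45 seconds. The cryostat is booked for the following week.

The natural move is to drop each brain straight into cold isopentane. Even at your speed, that loses dynorphin, since the degrading enzymes survive freezing and probably resume on the slide. Heating first disables them for good and typically yields two to six times the signal for many intact peptides.

1. Bring a conductive heat stabilizer to 95 °C before the first decapitation.
2. Put the fresh brain in the holder whole, and pull the vacuum for good contact.
3. Begin heating at a fixed time, say 60 seconds after decapitation and no later, using the fresh-tissue program that preserves structure.
4. Run the entire cycle, whose length depends on thickness.
5. Freeze the brain and keep it at −80 °C.

Mild flattening, drying and small voids should not spoil 150 µm images. Root-mean-square normalization is enough for these peptides.

Before committing your scored animals, try both preparations on spare rats, because the benefit varies. Calculate dynorphin A(2–8) intensity divided by dynorphin A(1–8) intensity separately for striatum and nigra. Heating should shrink the numerator and raise the denominator.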